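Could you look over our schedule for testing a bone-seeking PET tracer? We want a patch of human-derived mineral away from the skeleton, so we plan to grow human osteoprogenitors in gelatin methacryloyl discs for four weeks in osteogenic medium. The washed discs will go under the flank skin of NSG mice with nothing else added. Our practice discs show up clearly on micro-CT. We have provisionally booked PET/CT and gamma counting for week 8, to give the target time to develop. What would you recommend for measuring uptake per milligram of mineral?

Move the PET/CT and gamma counting into the first three weeks after implantation. Your discs will carry no osteoinductive factor such as BMP-2, and without one, mineral formed in culture can resorb under the skin. Expect it to be detectable in weeks 1 to 3, with little or none from about week 5. At week 8, a good tracer could look useless because it has nothing to bind.

If your booking comes from a published time course, check whether those implants received BMP-2. If they did, only a control arm without it matches your protocol.

For the next batch, supplement the osteogenic medium with a supersaturated calcium and phosphate treatment for the first three days of induction, which helps early visibility. Scan each disc before surgery. A bright disc gives you a starting target, but does not tell you how long it will last.

Then run a small pilot, because the evidence for this timing is thin and donor, gel and mineral load may shift it. Scan at implantation and weekly through week 5, with one fixed threshold and a hydroxyapatite phantom. Multiply mineralized volume by mean mineral density to get mineral content, and divide by the same disc's baseline content to get retention.

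In the main experiment, scan at about weeks 1, 2 and 3, and finish tracer work by week 3, or sooner if pilot retention is already falling substantially. Divide uptake by the mineral content measured that day, and confirm mineral in the explants by histology.

If week 8 cannot be moved, add BMP-2 at implantation. That is justified even if all you need is a target that lasts. Host cells may then contribute mineral, just as supersaturated medium can precipitate it chemically, so verify its origin before calling it human-derived.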